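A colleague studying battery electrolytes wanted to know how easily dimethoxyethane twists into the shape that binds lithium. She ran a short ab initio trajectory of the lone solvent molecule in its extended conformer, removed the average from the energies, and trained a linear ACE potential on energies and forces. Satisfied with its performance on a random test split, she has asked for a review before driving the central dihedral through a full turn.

Every molecular energy in this dataset lies several eV per atom below that of the free atoms. Removing the average hides that fact from the model. Because ACE interactions go to zero at large separation, her potential puts the atomized solvent level with the intact molecule. The distortion can reach ordinary twisted geometries, so the barrier she wants could appear as a spurious valley. Her random split contains only familiar shapes and would not reveal it.

I recommend one refit before the scan. She should compute isolated triplet carbon, triplet oxygen and doublet hydrogen with the trajectory's electronic structure settings, and lock the one-body terms to those energies. Each target then becomes the total energy minus the sum of its atoms' energies, fitted alongside the forces with centering and the intercept switched off.

A slightly worse test score is expected and is no reason to revert. This remedy rests on a small amount of evidence and may still overestimate the barrier, so she should recompute points along the turn ab initio before quoting a height.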